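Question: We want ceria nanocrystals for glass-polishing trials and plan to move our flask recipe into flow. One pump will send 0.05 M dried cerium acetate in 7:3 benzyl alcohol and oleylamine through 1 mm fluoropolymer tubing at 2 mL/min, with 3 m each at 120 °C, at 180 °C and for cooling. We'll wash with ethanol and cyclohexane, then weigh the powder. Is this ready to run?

Best answer: You'll be creating a solid in one unbroken stream inside a narrow channel. Deposits that are harmless on a flask wall can accumulate there until they close the passage. Your solid is ceria, and this mixture does clog hot tubing when pumped alone, so you would lose the run and might decide that the recipe can't work in flow.

Feed water alongside it, and let the water boil. The steam probably pushes the organic droplets along and keeps the bore clear while the reaction continues inside them. Don't add a back-pressure regulator, since suppressing the boiling may remove the benefit.

Keep your precursor flow and coils, and bring in water at 1.5 mL/min through an unheated T-fitting before the first bath. Secure the open outlet in a vented receiver behind a fume hood shield. Expect roughly 16 mg/min of powder, and plan the polishing trials around uniform crystals of about 6 nm, twice the batch size.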